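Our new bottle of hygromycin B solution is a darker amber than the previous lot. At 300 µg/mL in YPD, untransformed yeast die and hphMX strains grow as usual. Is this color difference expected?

Yes, that is normal. Hygromycin B is a fermentation product, and its solutions range from pale yellow to dark amber or brown depending on the lot, largely because of trace colored material carried through purification. The shade is not a useful guide to potency.

You have also done the test that matters. Untransformed cells die and hphMX strains grow as usual, so the new bottle is working and you can carry on at 300 µg/mL. If you haven't already, glance at the concentration on the label, since stocks are commonly sold at both 50 and 100 mg/mL and your usual volume may not suit a different product.

Store it as the label directs, usually at 4 °C and away from light, and add it to agar that has cooled to about 55 °C. Writing the lot number on each batch of plates makes any later trouble easy to trace. Cloudiness or growth of your sensitive control would be a reason to look again, but a clear, darker solution is fine.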